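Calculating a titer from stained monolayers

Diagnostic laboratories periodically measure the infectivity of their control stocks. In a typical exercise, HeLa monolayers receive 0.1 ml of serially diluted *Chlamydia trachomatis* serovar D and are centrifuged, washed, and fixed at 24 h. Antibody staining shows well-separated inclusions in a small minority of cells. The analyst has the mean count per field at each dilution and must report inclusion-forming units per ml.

An intracellular compartment represents one infectious unit only while the first round of infection remains intact. Once compartments release their contents, the originals vanish and progeny establish new ones. This matters for *Anaplasma phagocytophilum* in RF/6A cells, where release begins around 18 h. A count at 24 h in that system calls for chloramphenicol at 16 h to keep the vacuoles full.

The organism in this exercise has a longer cycle. *C. trachomatis* serovar D ordinarily leaves its host cell about two to three days after infection. Fixation at 24 h comes well before that, so the inclusions are primary and no arrest is needed. The sparse infection also makes it unlikely that several infectious particles entered one cell and shared an inclusion.

The standard calculation therefore applies:

Inclusion-forming units/ml = mean inclusions per field × (well area ÷ field area) × fold dilution ÷ 0.1 ml.

Select fields without regard to their contents, use dilutions over which counts fall proportionally, and average the estimates from replicate wells. Report the result as calculated.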